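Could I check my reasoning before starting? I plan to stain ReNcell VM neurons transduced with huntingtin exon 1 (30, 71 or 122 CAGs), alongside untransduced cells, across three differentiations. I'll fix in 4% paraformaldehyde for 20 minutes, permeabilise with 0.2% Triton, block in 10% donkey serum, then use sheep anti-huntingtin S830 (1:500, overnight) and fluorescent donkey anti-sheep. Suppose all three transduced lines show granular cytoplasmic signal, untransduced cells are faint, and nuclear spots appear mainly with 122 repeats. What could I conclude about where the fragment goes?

If this experiment misled you despite faint untransduced cells, the likeliest step would be treating antibody signal as a measure of all the fragment present. S830 detects aggregated huntingtin well, compact inclusions stain mainly at their surfaces, and a diffuse pool is easier to miss than bright spots. Your negative control cannot reveal that. However, to create a false difference between lines, the antibody would have to miss nuclear inclusions at 30 and 71 repeats while detecting them at 122. That is unlikely, and your fixation and Triton treatment should give good nuclear access.

Expression could also differ between independently transduced lines, and three differentiations would reproduce the same difference. Substantially higher expression in the 122 line could accelerate its aggregation, so compare transgene RNA before attributing the whole effect to repeat length. Still, long polyglutamine tracts strongly promote aggregation, making length the likelier driver. Finally, cytoplasmic granules above a nucleus can look intranuclear, but this poorly explains spots largely confined to one line when all three have granules. Confocal stacks with a nuclear stain will settle it.

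You could reasonably conclude that detectable exon 1 fragment is cytoplasmic at all three lengths, and that the 122-repeat fragment also accumulates in nuclear foci, most likely inclusions, at this time point. Report the fraction of neurons with nuclear foci. I would stop short of calling the cytoplasmic granules aggregates, or saying that shorter fragments never enter the nucleus.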